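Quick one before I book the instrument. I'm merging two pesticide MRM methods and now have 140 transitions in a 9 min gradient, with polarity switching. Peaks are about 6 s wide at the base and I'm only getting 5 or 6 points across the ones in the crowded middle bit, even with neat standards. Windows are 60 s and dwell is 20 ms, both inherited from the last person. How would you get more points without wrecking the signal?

Cut the dwell to about 5 ms and narrow the windows to 30 s. Your cycle is currently about 1.1 s, and you need 0.5 s for 12 points across a 6 s peak. Shorter dwell leaves peak height roughly unchanged but adds noise, so remove as much overlap as you can.

1. Run a standard on the merged gradient and update the retention times, then narrow the windows. Leave early eluters and isomer clusters wider.
2. Check the maximum concurrent transitions. Cycle time is that number multiplied by dwell plus pause, plus two polarity switches. For example, 25 transitions with a 3 ms pause and 50 ms switches take 0.3 s at 5 ms dwell.
3. Spend the spare time on longer dwell, up to about 13 ms in that example, favouring weak compounds. If the software accepts a target cycle time, enter 0.5 s and let it allocate dwell.
4. Inject your lowest matrix standard five or six times, checking for at least 10 points, stable ion ratios, RSDs below 20% and no clipped peaks.

If it's still tight, remove duplicates from the merge and keep two transitions per compound, then flatten the gradient through the middle. Separate positive and negative runs are the fallback if switching eats much of the cycle.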